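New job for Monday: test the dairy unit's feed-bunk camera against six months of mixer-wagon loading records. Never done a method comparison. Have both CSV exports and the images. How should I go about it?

Treat it as an agreement study, with a Bland-Altman analysis of camera estimates against wagon weights. Correlation alone can look excellent despite a large bias.

1. Ask the unit manager what disagreement is acceptable, and when the wagon scale was last calibrated, since it has error too.
2. Check that both files measure the same thing. One load may feed several pens, the camera may include leftovers, and weights may be as-fed or dry matter.
3. Check that the wagon's ingredient weights are plausible and sum to each load total, since a few gross errors can make a good camera look imprecise. Correct or exclude records only on evidence independent of the camera's estimate. Log any changes and report results with and without them.
4. Build one row per pen per delivery, using the camera's increase from just before to just after feeding. If loads were split without recorded drop weights, sum across those pens. Check clocks and daylight saving, and count unmatched records.
5. Plot camera against wagon with the identity line, then their difference against their mean. Report mean bias and limits of agreement (bias ± 1.96 SD of the differences), using percentages if the spread grows with weight.
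6. Allow for repeated measurements on each pen with a mixed model, and plot differences by date, pen and ration to find drift.
7. Open the images for the 20 worst disagreements, looking for cows in the way, poor light or dirty lenses.

On Monday, match one week by hand before scripting anything. Also ask whether the camera was calibrated on these wagon records, and exclude any period that was used.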